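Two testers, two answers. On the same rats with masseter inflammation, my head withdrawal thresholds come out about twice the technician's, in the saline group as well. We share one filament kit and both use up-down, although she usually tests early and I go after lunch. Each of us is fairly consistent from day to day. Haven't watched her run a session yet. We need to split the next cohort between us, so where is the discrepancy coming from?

My best bet is a difference in how you hold the rats, apply the filament or call a response. A steady twofold gap that includes the saline group suggests a systematic testing difference, and it may amount to only one or two filament steps. Time of day is completely confounded with tester, though, so you can't yet exclude it.

In order, I'd check these:

- You may be scoring different things. If she counts a small flinch and you wait for a clear withdrawal, your thresholds will be higher. Agree a written definition using video.
- Your holds or applications may differ. Firm restraint can suppress withdrawal, while a fast poke provokes it, and a few millimetres changes the tissue being loaded. Standardise the hold and landmark, and apply perpendicularly, bending for one to two seconds.
- Your up-down rules may differ. Compare starting filament, stopping rule and cutoff, then put one response sequence through both calculations.
- Time or order may matter. Rats can be drowsier after lunch, or habituated if she has already tested them that day. Use one fixed testing window.
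- The rats may respond to you differently, through familiarity or odour. Give them several handling sessions with each of you.

Start by watching and filming each other on a few rats, scoring every application independently. Disagreement on the same touch identifies the criterion. Then both test six to eight rats, with you early and her late on some days and the usual arrangement on others. If the high thresholds follow you, it's the tester, and if they stay in the afternoon, it's timing or order.

For the next cohort, aim for agreement within about one filament step with no consistent direction. Give each person equal numbers from every treatment group, blinded, and keep each rat with one tester from baseline onward. Analyse log thresholds with tester as a factor. That design remains valid even if some offset persists.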